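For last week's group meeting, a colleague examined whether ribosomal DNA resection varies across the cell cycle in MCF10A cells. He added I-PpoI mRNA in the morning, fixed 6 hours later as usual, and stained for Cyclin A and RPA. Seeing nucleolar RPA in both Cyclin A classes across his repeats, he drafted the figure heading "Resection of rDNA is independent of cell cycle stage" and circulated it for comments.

The images support only the statement that both classes can accumulate RPA by 6 hours. Resection at these breaks is mainly an S/G2 event for the first 2 hours, and G1 follows from roughly 4 hours. Every repeat therefore sampled after the distinction could have faded.

He should collect 0, 1, 2, 4 and 6 hour samples and rest the heading on the earliest one showing similar γH2AX damage in both classes and S/G2 RPA above background. That is likely to be 1–2 hours, though few lines have been characterized.

Using inactive nuclease to set the threshold, he should score foci within and around nucleoli, then plot the RPA-positive share of damaged cells for each class. Reduction after CtIP depletion, together with RPA2 Ser4/Ser8 phosphorylation, would support calling it resection.

Should an early gap close, the heading becomes "Prompt rDNA resection depends on cell cycle stage." His current images would then illustrate G1 resection after lengthy exposure. He may suggest repeated cutting as the cause, provided he acknowledges that slow G1 resection remains possible.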